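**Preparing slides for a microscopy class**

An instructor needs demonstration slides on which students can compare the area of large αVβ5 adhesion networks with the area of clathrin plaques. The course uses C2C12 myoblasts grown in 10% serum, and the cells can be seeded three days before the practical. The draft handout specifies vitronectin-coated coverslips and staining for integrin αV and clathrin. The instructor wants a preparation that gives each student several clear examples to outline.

Seed the cells on a very thin coat of neutralized, polymerized collagen I fibrils and fix after 48–72 hours. Although vitronectin binds αVβ5, large networks take about ten days to develop on it, against one to three on fibrillar collagen. This difference rests on example images, so try both coatings before the course.

Add stonin1 and paxillin stains. Students should outline connected regions containing αV and stonin1 but no paxillin, then measure clathrin separately within them. Most of a network is clathrin-free, so a clathrin outline would miss most of its area.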